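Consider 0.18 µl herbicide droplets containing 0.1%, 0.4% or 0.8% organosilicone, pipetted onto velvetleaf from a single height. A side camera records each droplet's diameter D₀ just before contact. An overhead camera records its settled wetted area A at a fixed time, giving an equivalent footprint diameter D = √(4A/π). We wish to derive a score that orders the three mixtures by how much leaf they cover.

The natural first choice is β = D/D₀. However, pipetting can enclose air, especially at higher surfactant concentrations. With liquid volume V and air fraction φ, the camera sees a total volume πD₀³/6 = V/(1 − φ).

Defining Dₗ = (6V/π)^(1/3) gives β = (D/Dₗ)(1 − φ)^(1/3).

A half-air droplet thus loses about a fifth of its score, so β can fall as area grows. Removing the air term leaves D/Dₗ, with Dₗ = 0.70 mm throughout. Use that score, or simply rank by A. Evidence on bubble frequency is thin, so examine your pre-contact frames.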